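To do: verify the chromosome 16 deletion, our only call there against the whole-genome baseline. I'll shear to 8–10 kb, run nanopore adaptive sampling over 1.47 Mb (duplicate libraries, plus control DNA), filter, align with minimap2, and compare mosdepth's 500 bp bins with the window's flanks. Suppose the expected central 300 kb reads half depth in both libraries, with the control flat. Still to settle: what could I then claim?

Your bins measure aligned coverage relative to the flanks, so a half-depth centre could in principle be two copies between two four-copy flanks. That would require substantial gains on both sides, though, and your whole-genome comparison should have called them while leaving the centre normal. It found only the deletion, so the flanks are a reasonable two-copy baseline.

Chromosome 16 also has segmental duplications, where ambiguous alignment and filtering can remove coverage, and adaptive sampling could wrongly reject some reads. To mimic your result, these effects would have to halve depth across 300 kb in both libraries while sparing the control. With the same target file and processing, that is very unlikely. Without a deletion, your sample should look as flat as the control.

You could claim independent confirmation of a heterozygous deletion of about 300 kb at the expected position, leaving one copy. The boundaries would be approximate, since 500 bp bins don't guarantee 500 bp accuracy, especially in repeats. Exact breakpoints would need reads spanning the junction, but the copy-number confirmation stands without them.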